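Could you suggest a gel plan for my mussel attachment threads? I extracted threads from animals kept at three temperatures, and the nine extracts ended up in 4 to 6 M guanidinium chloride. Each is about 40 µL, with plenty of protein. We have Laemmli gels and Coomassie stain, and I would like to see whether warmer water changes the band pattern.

Guanidinium precipitates SDS, yet enough protein can still enter a gel to give resolved bands, so you can skip cleanup. An uninterrupted run would leave precipitate and salt in the way. Dilute all nine extracts with water to 3 M so they run alike. Mix four parts extract with one part 5× Laemmli buffer, boil, and load promptly. Hold at 80 V until the wells contain precipitate and the dye has entered the stacking gel. Then switch off, flush the wells, replace the running buffer, and finish normally. Recovery is unmeasured, so check known proteins with and without guanidinium.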